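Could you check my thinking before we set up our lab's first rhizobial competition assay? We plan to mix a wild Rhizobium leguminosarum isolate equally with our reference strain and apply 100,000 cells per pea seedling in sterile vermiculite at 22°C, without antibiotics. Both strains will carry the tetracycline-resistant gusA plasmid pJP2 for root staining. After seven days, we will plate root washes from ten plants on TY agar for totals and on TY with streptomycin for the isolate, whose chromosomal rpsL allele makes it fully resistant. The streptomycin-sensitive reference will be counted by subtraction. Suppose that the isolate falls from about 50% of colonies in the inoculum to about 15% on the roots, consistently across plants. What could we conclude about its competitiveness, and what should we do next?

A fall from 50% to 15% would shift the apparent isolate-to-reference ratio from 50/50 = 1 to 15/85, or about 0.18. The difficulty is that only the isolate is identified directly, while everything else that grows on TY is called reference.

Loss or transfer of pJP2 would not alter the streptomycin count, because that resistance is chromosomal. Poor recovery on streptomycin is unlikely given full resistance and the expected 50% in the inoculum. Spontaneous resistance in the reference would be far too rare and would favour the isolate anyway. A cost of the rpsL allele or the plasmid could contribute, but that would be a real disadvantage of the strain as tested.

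Is there any good reason, then, to doubt that the remaining colonies are the reference? Only two strains are being added to sterile vermiculite, and both grow on plain TY whether or not they keep the plasmid. Seed-borne bacteria would have to dominate the washes from plant after plant to turn an even contest into this result, which is unlikely with ordinary seed sterilisation. A few uninoculated seedlings, the usual control, are enough to cover that. Subtraction is also well behaved here, since the reference makes up most of the total and is not a small difference between two similar counts.

The decline can therefore be taken at face value. With a competitive index of about 0.18, the isolate is roughly five to six times less successful than the reference in the population washed from pea roots after seven days under these conditions. Confidence in that reading is high, given its consistency across ten plants.

The assay should go ahead as designed, followed by a repeat with independently grown cultures. Success in forming nodules is a separate question, which would need a later harvest and identification of nodule occupants by streptomycin resistance, since both strains carry the same stain marker.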